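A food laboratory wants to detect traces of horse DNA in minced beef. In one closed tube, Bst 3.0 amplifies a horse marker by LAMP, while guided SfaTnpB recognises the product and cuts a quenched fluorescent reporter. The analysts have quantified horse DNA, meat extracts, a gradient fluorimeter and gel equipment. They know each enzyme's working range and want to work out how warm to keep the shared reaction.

The customary choice is the temperature between 50 and 65 °C that amplifies best, but that maximises DNA, whereas this test measures cut reporter.

Consider how the light arises. Amplicon activates nuclease, and each activated molecule cuts reporter after reporter. While reporter remains plentiful,

signal above blank ∝ ∫ k × N(t) dt,

where N(t) is the amount of working, target-bound nuclease and k is its cleavage rate in the mix. N cannot exceed the supply of working enzyme, so extra amplicon cannot compensate for lost activity. Conversely, repeated cutting lets a small N build a strong signal from less DNA than a gel reveals. Cooling can therefore help even as it slows LAMP. Primers and polymerase may also depress cleavage, so the nuclease's tolerance in isolation, around 55 °C, is merely an upper bound. The procedure follows from this.

1. Search beneath that bound. Incubate complete reactions at 42, 44, 46, 48, 50, 52 and 54 °C, using about 1,000 marker copies and matched template-free blanks.

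2. Rank by reporter signal minus blank, disregarding ladders and intercalating dyes.

3. Isolate interference by supplying the nuclease with equal amounts of heat-inactivated amplicon plus primers, polymerase, both or neither.

4. Titrate down whatever inhibits. Start with primers at one third and polymerase and other LAMP reagents at about 70%, retaining 250 nM nuclease, 750 nM guide and 250 nM reporter.

5. Retest the cooler temperatures with dilutions reaching a few copies per microlitre. Select the one that consistently detects the least DNA in a fixed time with clean blanks. Break ties by brightness, and widen the search if an edge wins. Anticipate about 48 °C for 40 minutes.

6. Because cooling may allow mispriming, check meat extracts and related species such as donkey against qPCR.

These numbers rest on one enzyme pair and few targets, and settings below 46 °C are exploratory. Whether hotter reactions fail through heat damage or excess amplicon is unsettled. The temperatures do not transfer to thermophilic nucleases or two-step assays.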